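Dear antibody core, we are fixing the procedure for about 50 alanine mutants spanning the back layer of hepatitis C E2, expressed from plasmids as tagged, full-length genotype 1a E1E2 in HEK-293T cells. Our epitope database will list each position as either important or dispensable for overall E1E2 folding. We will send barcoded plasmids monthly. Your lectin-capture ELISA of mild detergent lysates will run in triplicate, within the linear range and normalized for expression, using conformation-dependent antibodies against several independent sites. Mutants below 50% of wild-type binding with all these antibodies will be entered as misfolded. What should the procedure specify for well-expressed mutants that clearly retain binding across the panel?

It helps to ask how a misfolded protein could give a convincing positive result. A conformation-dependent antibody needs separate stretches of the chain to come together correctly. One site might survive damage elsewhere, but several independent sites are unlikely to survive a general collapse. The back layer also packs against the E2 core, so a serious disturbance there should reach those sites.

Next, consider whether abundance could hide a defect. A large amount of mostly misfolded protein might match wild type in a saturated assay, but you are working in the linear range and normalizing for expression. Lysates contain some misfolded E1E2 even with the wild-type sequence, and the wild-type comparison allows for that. What if preparing the lysate changed how a mutant compared with wild type? Solubilization might expose epitopes differently, or lectin capture might collect an unrepresentative portion of the protein. Several antibodies could then agree, reproducibly, because all were given the same altered material. Your database would be making a claim about E1E2 folding from a single way of presenting it.

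Nothing in the design tells us whether this possibility is large enough to matter. Only experimental evidence, so far limited, supplies the warning that the back layer is unusually sensitive to format, with many substitutions looking tolerated in lysate but broadly impaired on membrane-associated protein. No mechanism is established, and neither view is definitive. Applying your existing antibodies to transfected cells would identify such mutants without any new constructs.

For mutants that retain binding, specify a second reading by flow cytometry of fixed, permeabilized cells under the same criterion. ELISA by itself may miss sensitive positions, so the entry should be dispensable when binding survives in both formats and format-dependent when it does not.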